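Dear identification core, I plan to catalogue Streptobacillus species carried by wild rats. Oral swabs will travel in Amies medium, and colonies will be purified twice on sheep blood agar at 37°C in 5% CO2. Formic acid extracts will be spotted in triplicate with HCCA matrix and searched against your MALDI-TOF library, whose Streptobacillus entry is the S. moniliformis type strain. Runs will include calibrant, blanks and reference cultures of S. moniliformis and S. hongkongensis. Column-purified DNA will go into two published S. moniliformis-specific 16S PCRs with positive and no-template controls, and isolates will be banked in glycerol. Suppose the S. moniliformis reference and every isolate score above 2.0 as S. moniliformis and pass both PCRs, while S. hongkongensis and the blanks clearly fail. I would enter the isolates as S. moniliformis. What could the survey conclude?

A species name is reliable only if the tests resolve differences as small as those separating the nearest relatives. Rats can carry Streptobacillus notomytis and S. ratti as well as S. moniliformis. Their 16S genes differ by roughly one to three percent, so a twenty-base primer would encounter less than one mismatch on average. Primers targeting variable regions can do better, but those designed before these relatives were recognized may amplify them readily. Two PCRs against the same gene share this weakness.

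MALDI-TOF has a similar limit. It compares several dozen peaks, largely from conserved ribosomal proteins, and close relatives share many of them. With only one Streptobacillus entry, no better match can compete, so a sibling species could plausibly exceed 2.0, although results differ between laboratories on whether such relatives actually pass this threshold or the PCRs. The failure of S. hongkongensis offers little reassurance because it is considerably more distant. Rejecting it does not show that either method rejects the closer species that actually live in rats.

Other concerns carry less weight. Two rounds of purification make mixed colonies unlikely, while clean blanks and no-template controls argue against contamination. The calibrant and positive reference show that extraction and measurement work. Streptobacilli may die in transit, and colonies needing two or three days can be overgrown by oral flora that grow overnight. Those losses limit claims about absence or prevalence, but would not misname the isolates recovered.

As it stands, the survey could confidently conclude that the culture-positive rats carry S. moniliformis or closely related streptobacilli. The risk of merging several species under one name is substantial, although the isolates may all prove correctly named. One addition is warranted before species are entered: sequence a faster-evolving gene, such as gyrB, from each isolate's existing DNA and compare it with type-strain sequences across the genus. Several hundred bases should provide dozens of distinguishing positions, and any isolate lacking a close match can remain listed as Streptobacillus species.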